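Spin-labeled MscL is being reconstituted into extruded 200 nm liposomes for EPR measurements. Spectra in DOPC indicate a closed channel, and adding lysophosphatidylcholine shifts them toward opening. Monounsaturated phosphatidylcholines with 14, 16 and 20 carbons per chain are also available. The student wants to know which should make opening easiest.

The spectra reflect state populations, which follow P_open/P_closed = exp(−ΔG/kT). Opening flattens MscL, so a thinner membrane reduces the open state's hydrophobic mismatch and lowers ΔG.

This argument can fail in nanodiscs, where a scaffold fixes the area and long, high-melting DSPC can favor expansion. These samples are liposomes, whose lipids settle at their natural spacing, so bulk thickness applies. Choose the 14-carbon lipid, reconstitute it in the fluid phase, and repeat the titration alongside DOPC. Expect easier activation, although thinning alone may not open the pore.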